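## Match the enhancer to the drug

In rapid E. coli susceptibility tests using PMAxx viability dye and LAMP, the Gram-negative enhancer makes resistant cells look susceptible to ampicillin. Their signal falls to the heat-killed level, whereas dye alone separates them from susceptible cells. Live and heat-killed controls miss this failure because drug-free live cells tolerate the enhancer.

With tetracycline, dye alone makes susceptible cells look resistant, and adding enhancer separates them. Omit the enhancer for ampicillin and include it for tetracycline.

Ampicillin and enhancer together may admit dye into surviving cells, or the enhancer may help leftover ampicillin truly damage them. Tetracycline blocks translation, possibly leaving membranes too intact for dye alone to enter.

## A workable protocol

Mix cells at about 10^7 CFU/mL with an equal volume of drug to reach 16 µg/mL ampicillin or 8 µg/mL tetracycline. After 30 minutes at 37°C, add PMAxx to 25 µM, with 1× enhancer for tetracycline only. Incubate for 10 minutes in darkness, then illuminate for 10 minutes on ice.

For colorimetric DNAzyme-LAMP on the extracted DNA, calculate signal-to-noise from absorbances at 655 nm as (sample − blank)/(no-template control − blank). Drug-exposed signals above the no-template mean plus two standard deviations, on the same scale, indicate resistance.

With qPCR, ΔCt = Ct with dye − Ct without dye. Exposed resistant cells resemble live controls, while susceptible cells give larger values. This verifies the readout but shares any dye error.

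Include drug-exposed resistant and susceptible strains in every run, alongside live, heat-killed and no-template controls. If a control fails, record the result as indeterminate, repeat, and confirm by broth microdilution.

## How far it holds

These effects hold in broth at the settings above for resistant strain 22-4183 and susceptible ATCC 25922. Either effect could depend on the isolate. The drug-matched conditions also work on cells washed from protease-treated spiked milk.

Across isolates, even with drug-matched conditions, expect roughly one call in eight to disagree with earlier broth microdilution results, including false susceptibility. That is not a like-for-like comparison, since changes in the isolates or reference errors could contribute.

If you use another drug, species, sample type or exposure, first split known resistant and susceptible strains, with and without drug, between dye alone and dye plus enhancer. Keep the condition that silences only the exposed susceptible cells, or use broth microdilution if neither does.

## What to do by default

For E. coli, use PMAxx alone after ampicillin and PMAxx plus 1× enhancer after tetracycline. Run both drug-exposed control strains every time, and treat calls as presumptive.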